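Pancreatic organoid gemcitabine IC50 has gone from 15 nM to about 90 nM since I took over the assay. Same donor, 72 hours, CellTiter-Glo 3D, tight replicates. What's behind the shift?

A sixfold shift with tight replicates at a handover most likely reflects a consistent protocol difference, and I'd look first at the organoids' size and density at dosing. Gemcitabine needs cells in S phase, so anything that slows growth looks like resistance.

1. You may be seeding more cells or larger fragments, or dosing later. Dissociate to single cells or tiny clusters, count, and match the original timing. About 1,000 to 2,000 cells per well in a 96-well plate, dosed after one to three days, is a reasonable start.
2. The drug may be weaker than you think. Make a fresh stock, freeze single-use aliquots and recheck the dilutions, including the volume already in the well. Confusing the hydrochloride with the free base only accounts for about 14%.
3. The medium or matrix may have changed. Weak Wnt or R-spondin conditioned medium slows growth, so compare against a proven batch and match the old Y-27632 schedule.
4. The readout or fit may differ. Incomplete lysis distorts the curve, so shake for five minutes and leave for 25 at room temperature. Also check whether you both report the curve midpoint or the concentration giving 50% viability.
5. The culture may have drifted or picked up mycoplasma, which can inactivate gemcitabine. Test the supernatant now, and replace the culture if it is positive.

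Before plating anything, run your predecessor's raw data through your own analysis. If you get 90 nM, it's the fitting. Otherwise, overlay the curves. A higher bottom plateau suggests fewer cycling cells, while a parallel shift suggests less active drug.

Then run one plate comparing current and fresh drug at your usual density and a third of it, covering 0.3 nM to 3 µM. Read a separate plate on dosing day so you can calculate GR50, which corrects for growth rate. If neither change restores sensitivity, thaw an early passage and, if possible, have your predecessor plate alongside you to reveal any unwritten steps.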